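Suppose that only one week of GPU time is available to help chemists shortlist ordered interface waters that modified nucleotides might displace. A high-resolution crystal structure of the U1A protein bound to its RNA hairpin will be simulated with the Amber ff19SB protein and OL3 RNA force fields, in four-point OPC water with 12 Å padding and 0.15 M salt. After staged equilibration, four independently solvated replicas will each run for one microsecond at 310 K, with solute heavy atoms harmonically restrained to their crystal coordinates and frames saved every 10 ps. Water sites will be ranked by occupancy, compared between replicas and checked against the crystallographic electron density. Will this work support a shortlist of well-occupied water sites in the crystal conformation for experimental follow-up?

Restraining every solute heavy atom catches my attention first. Does it undermine the result? It prevents side chains and bases from rearranging, so it could hold open pockets that would sometimes close in solution. That would matter for predicting binding energies or alternative conformations. The question, however, concerns occupied sites in the crystal conformation, and restraints preserve exactly that geometry while keeping the water density from blurring. They also leave little room for RNA force field errors to distort the hairpin.

Will water exchange often enough for occupancy to mean something? Exposed sites turn over in picoseconds to nanoseconds, and even a ten-nanosecond residence allows about 400 exchanges across four microseconds. A sealed cavity could stay full or empty because of its starting state. But independently solvated replicas can expose inconsistent filling, and the electron density offers an outside check even when all four agree. That is adequate for a shortlist.

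Could the solvent model or temperature misplace sites? OPC describes water well and suits both force fields. Interface positions are set mainly by the surrounding donors, acceptors and available space, all held in place here. Running at 310 K may weaken marginal sites relative to a cold crystal, which does little harm when the aim is to find the strongest. High occupancy does not prove that displacement will improve binding, but the chemists' follow-up is there to test that.

Does it fit into a week? A domain of about 100 residues with a short hairpin and this padding should amount to several tens of thousands of particles. Four microseconds in seven days requires about 570 nanoseconds daily in total, which is realistic on a fast modern GPU. Each replica yields 100,000 frames, ample for mapping occupancy.

Yes, I think it very likely that these simulations will deliver a sound shortlist of well-occupied sites in the crystal conformation, and the week should be spent as proposed.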